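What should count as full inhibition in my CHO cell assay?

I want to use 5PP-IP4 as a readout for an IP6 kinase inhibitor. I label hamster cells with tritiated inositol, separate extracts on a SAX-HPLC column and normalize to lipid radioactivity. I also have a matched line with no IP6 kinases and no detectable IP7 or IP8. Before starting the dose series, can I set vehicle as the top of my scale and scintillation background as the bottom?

Your kinase-free line provides the proper floor. Removing IP6 kinases can eliminate most of the resting 5PP-IP4 peak yet leave unidentified co-eluting material, so using counter background would make complete inhibition look partial.

Run that line alongside vehicle. Express lipid-normalized peak areas relative to vehicle, calling the knockout R and the treated sample T. Fractional inhibition is (1 − T)/(1 − R), assuming the remnant stays constant. Integrate the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak separately, because its rise after kinase loss can hide the response. Evidence comes from one human line, so check this behavior in CHO.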